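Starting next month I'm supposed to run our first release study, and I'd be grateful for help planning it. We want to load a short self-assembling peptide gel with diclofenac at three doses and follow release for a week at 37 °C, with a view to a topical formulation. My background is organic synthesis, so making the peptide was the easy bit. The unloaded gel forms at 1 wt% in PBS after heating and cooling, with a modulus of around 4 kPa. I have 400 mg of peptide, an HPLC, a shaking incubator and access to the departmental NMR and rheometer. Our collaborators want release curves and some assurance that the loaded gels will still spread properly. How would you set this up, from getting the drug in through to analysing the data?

I'd measure release into buffer from vials, budgeting 200 mg of peptide.

1. Pilot 0.1, 0.5 and 1 mg/mL diclofenac sodium, added before heating. Check pH, gelation and crystals. Commercial strength (10 mg/mL) probably needs cosolvent.
2. Set triplicate 0.5 mL gels plus blanks. Add 5 mL PBS, cap and shake at 37 °C, 50 rpm.
3. Replace 1 mL at 0.5, 1, 2, 4, 8 and 24 hours, then daily. Assay by HPLC at 276 nm, finally dissolving the gels for mass balance.
4. Plot cumulative release, correcting for withdrawals. Fit the first 60% against square root of time; linearity suggests diffusion.
5. For spreadability, compare yield stress, shear thinning and recovery with unloaded and commercial gels.

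For skin permeation, use Franz cells at 32 °C.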